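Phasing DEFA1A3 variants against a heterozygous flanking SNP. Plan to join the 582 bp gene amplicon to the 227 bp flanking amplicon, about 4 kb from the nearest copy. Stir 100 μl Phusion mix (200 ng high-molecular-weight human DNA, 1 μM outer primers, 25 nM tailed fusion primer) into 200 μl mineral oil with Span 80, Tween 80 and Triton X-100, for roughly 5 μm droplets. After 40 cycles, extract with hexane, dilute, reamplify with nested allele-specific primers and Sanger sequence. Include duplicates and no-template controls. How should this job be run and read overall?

A wrong phase with clean blanks and agreeing duplicates would point to a systematic error in which sequences became joined. The first candidate is two homologues sharing a droplet. A 5 μm droplet holds about 65 fL, so 100 μl makes roughly 1.5 billion droplets, while 200 ng supplies about 60,000 haploid genomes. Even allowing for several gene copies per chromosome, only a few in ten thousand flanking templates should meet an unrelated copy. Droplets would need to be more than ten times wider, or coalesce extensively, for this to matter. That is unlikely in an emulsion that remains intact after cycling.

The second candidate is fusion of leftover products after hexane extraction, when compartments no longer exist. Dilution disfavours this, and completed fusions amplify exponentially from the first nested cycle. Random joining, like leaky allele-specific priming, would also tend to make the two allele reactions look alike, rather than give a clean reversed phase.

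The third candidate is misreading the repeat array. Long DNA can carry several DEFA1A3 copies into one droplet, and any of them can fuse to the flank. The copy 4 kb away is favoured because it most often survives on the same fragment, but more distant copies may contribute. These still belong to the same chromosome, so they complicate copy order without falsifying phase.

The job can run as planned and should give valid phase. The emulsion should be checked for separation before extraction, and nested primer specificity confirmed on flanking-SNP homozygotes. Reproducible differences between the two allele-specific traces assign variants to the corresponding flanking alleles. Mixed peaks can reflect differing copies on one haplotype, with the dominant base only provisionally assigned to the nearest copy. Positions with identical mixtures in both reactions should be left unphased.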